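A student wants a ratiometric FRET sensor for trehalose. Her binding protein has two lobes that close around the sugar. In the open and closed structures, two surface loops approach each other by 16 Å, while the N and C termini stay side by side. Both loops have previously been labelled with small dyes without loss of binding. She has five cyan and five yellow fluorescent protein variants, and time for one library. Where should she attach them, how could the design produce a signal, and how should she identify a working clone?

**Where should she attach them?**

She should fuse them to the termini, building donor–linker–intact protein–linker–acceptor, and cross native and circularly permuted versions of both fluorophores. Five of each gives 25 pairs, and she should test them all because winners are hard to predict. Loops that accept dyes may not accept two whole proteins, which can disturb folding or closure.

**How could stationary termini produce a signal?**

Efficiency is E = 1/[1 + (r/R0)^6], where r is separation and R0^6 is proportional to the orientation factor κ², which ranges from 0 to 4. Closure can rotate tethered fluorophores without separating them, and permutants sample different starting angles. This explanation is likely but unproven, and evidence comparing architectures is thin, so loop insertion remains her fallback.

**How should she identify a working clone?**

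She should record full spectra with and without trehalose, keeping clones whose donor and acceptor peaks move reproducibly in opposite directions. FRET may rise or fall. She should then confirm a reversible donor lifetime change and titrate against competing sugars.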